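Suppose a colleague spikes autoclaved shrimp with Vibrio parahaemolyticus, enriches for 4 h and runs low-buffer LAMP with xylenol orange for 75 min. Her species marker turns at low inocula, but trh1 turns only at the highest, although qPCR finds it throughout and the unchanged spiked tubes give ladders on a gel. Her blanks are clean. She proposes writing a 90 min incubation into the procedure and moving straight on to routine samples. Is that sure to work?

No. Going to 90 min is the first thing to try, but its benefit has not been established. Ladders with clean blanks show that trh1 amplified and the dye failed to report it. Left as it is, her assay would pass contaminated shrimp, however well the species marker reads. Weak amplification probably yields too little acid, though buffering from the extract could also be responsible.

She should test the longer incubation on replicate shrimp portions spiked in tenfold steps from 1 to 10,000 CFU per 2.5 g, comparing colour with qPCR on the same extracts. Unspiked portions and blanks must run the full 90 min too, since extra time can allow nonspecific amplification. Adjusting the dye against a strong positive is no shortcut, because low-level samples can still fail afterwards.

The procedure should require qPCR or buffered LAMP on every trh1 colour negative. She can drop that requirement only if the negative controls stay clean and colour matches the reference on both spiked and naturally contaminated shrimp.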